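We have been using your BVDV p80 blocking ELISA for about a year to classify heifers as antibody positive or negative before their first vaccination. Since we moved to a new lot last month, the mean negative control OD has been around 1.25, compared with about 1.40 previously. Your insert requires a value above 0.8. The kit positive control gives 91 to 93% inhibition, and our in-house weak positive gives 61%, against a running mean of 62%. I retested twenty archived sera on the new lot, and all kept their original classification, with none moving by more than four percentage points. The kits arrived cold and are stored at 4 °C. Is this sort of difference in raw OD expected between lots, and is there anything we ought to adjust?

Yes, a difference of that size is normal between lots, and there is nothing to adjust. Your negative control has fallen by about 11% and remains comfortably above the 0.8 limit, so you can keep classifying heifers with the cutoffs in the insert.

Raw OD varies a little with each batch of coated plates, conjugate and substrate. Percent inhibition is calculated against the negative control on the same plate, so a proportional change in signal largely cancels out. Your own checks show that it has. The weak positive, which is the control most likely to reveal a change in sensitivity, is within one point of its running mean, and all twenty archived sera kept their classification, with differences typical of ordinary run-to-run variation. There is no need to lengthen the substrate incubation to get back to 1.40, or to retest heifers already reported.

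Record the comparison with both lot numbers as your acceptance of the new lot. If you chart the raw negative control OD, give this lot its own baseline so that it doesn't trigger false warnings, but keep the existing percent inhibition limits for your weak positive. It is also worth freezing those twenty sera in small aliquots, as the same check will serve you well at the next lot change.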